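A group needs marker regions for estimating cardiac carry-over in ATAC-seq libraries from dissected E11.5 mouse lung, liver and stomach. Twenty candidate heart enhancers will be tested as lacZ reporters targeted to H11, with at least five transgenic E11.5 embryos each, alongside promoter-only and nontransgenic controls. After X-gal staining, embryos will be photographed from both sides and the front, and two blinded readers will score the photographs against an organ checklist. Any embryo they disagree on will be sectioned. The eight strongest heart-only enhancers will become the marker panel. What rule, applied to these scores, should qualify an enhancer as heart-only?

A single landing site and five embryos per construct should make heart staining reproducible, while the two controls account for promoter background and endogenous galactosidase. I would trust a positive heart score, since the E11.5 heart is prominent and lies under a thin body wall.

The checklist, though, treats a blank as meaning the same thing for every organ. The lung buds lie behind the heart, the stomach is tucked against the liver, and the liver is dense and blood-filled. Staining in these places could be hidden from all three camera angles, particularly behind an intensely blue heart, which is just what selecting the strongest enhancers favours. Both readers would then agree that the organ was negative. Sectioning only their disagreements would never catch that shared error.

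These are also the three organs where a mistake matters most. An enhancer active in the limb would do little harm, but one active in lung would yield reads from perfectly clean lung and be counted as cardiac carry-over. With true contamination perhaps a few percent, even a small native population could rival the signal. No stricter threshold on the photographs recovers what they cannot show.

Reporter activity and accessibility are not equivalent either. An enhancer can be open in a tissue without driving transcription there, and ATAC-seq will count it regardless. The libraries being assessed cannot easily settle this, because their reads could come from either source.

So no rule on these scores alone should qualify an enhancer. I would use them to shortlist those staining the heart in at least four of five embryos, then impose two requirements. First, lung, liver and stomach must show no staining above controls when examined directly in about three embryos per candidate, whatever the readers agreed, with the organs exposed before staining and then sectioned. Second, the endogenous region must be near background in ATAC-seq from reference organs trimmed well clear of the heart. Any candidate failing either is replaced by the next strongest, and if fewer than eight pass, I would use the smaller panel.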